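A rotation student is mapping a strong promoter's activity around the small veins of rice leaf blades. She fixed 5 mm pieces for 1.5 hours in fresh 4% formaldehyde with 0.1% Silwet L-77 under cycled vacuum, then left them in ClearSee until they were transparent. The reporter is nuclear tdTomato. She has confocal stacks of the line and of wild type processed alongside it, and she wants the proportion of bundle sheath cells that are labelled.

Count the cells in the existing stacks as planned. A cleared cell's brightness reflects both its expression and how much fluorescence survived, so counts mislead when fixation fails to preserve the particular protein. In rice blades, that happens to mClover3 without scraping and three hours of fixation, and to mNeonGreen even after overnight fixation. Her protein is tdTomato, for which the 1.5 hours she used is sufficient. She can therefore set a background threshold from wild type and divide the number of positive bundle sheath cells by the number examined.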